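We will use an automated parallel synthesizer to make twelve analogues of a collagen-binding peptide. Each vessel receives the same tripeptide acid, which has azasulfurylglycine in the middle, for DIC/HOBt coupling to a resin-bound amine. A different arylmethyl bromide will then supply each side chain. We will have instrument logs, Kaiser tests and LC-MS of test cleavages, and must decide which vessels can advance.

A negative Kaiser test arises whenever the resin's amines are consumed. With its sulfonyl-bound hydrazide nitrogen unsubstituted, this fragment can consume them mainly by delivering its N-terminal residue alone, and automation does not change that. We will therefore prepare the N-terminal Alloc tert-butyl ester, protect that nitrogen with Fmoc-OSu, and release the acid with TFA before loading the instrument. After coupling and capping, piperidine will expose the nitrogen for alkylation. Because the evidence covers one peptide family, vessels will advance only when LC-MS confirms that all three residues are attached.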